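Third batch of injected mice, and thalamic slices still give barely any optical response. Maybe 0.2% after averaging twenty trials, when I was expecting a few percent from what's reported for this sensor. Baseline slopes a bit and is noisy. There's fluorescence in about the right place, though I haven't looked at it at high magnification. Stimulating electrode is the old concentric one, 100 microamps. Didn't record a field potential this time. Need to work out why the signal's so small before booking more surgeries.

My best bet is that I'm expecting too much. If the reported few percent came from single cells, 0.2% could be a normal wide-field population response, diluted by background and unresponsive membrane. I'll check how it was measured, but without a field potential I also can't rule out weak stimulation or unhealthy slices.

On the next slice from this batch, I'll record a field while stepping from 25 to 300 µA with 0.1 ms pulses. If there's none, I'll swap the old electrode, check the isolator and reposition on the input pathway. Thalamic fields can be small, so I'll patch a cell before blaming the slice.

If the electrical response is good, I'll look at 40x. Clear membrane outlines would be reassuring, while clumps or sparse labelling would point to trafficking or expression, and a change of construct, dose or expression time.

For the noisy slope, I'll subtract the camera offset and interleaved no-stimulus trials, tighten the region and bring brightness to about 70% of saturation. TTX should abolish a real response.

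If it's still unclear, I'll image a patched cell during a 50 to 100 mV step. A good signal means the sensor works and I need better recruitment or less background. Surgeries can wait until then.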